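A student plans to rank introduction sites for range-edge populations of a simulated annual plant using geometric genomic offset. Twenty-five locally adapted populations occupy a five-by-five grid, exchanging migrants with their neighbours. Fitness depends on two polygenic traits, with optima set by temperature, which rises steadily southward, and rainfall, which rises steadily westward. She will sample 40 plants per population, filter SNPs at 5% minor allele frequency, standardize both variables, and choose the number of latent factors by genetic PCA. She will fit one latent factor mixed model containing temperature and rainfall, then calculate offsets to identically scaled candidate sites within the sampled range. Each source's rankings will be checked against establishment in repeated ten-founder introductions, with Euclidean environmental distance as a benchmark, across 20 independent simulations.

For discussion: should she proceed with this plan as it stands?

What has to reach the final ranking is the fitness cost of an environmental mismatch. Selection first writes that cost into allele frequencies, which we sample with 40 plants from each of 25 populations. The frequency filter discards rare variants, including some confined to the edges. However, alleles carrying much of the adaptation along broad gradients should be common enough to survive, so that loss is probably modest.

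The more serious place to lose signal is the latent factor model. Neighbour migration creates structure running north to south and east to west, just like temperature and rainfall. The leading genetic components will probably resemble both gradients, so the factors could absorb adaptive variation, while neutral clines could leak into the environmental effects. That would be troubling if we wanted to identify causal loci.

Here, though, we pool the effects across SNPs into a weighted squared distance between two environments. Shrinking all the effects equally changes the offsets but leaves their order intact. To damage rankings, we need distortion of the relative weights or the cross term between the variables. With perpendicular gradients on a square grid, standardized and fitted together, nothing stated builds in such an imbalance. Chance could produce one in a particular run, but 20 independent simulations should expose that variability. Candidate sites share the scaling and lie within the sampled range, so we are not extrapolating.

Last, mismatch has to translate into establishment. Ten founders can fail through bad luck or an unrepresentative draw of genotypes, but repeated introductions average over both. Those outcomes arise independently of the fitted model, so misleading offsets would be visible. Euclidean distance may do equally well in such a regular landscape, which would be an informative result.

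The remaining risk is that structure correction distorts the weighting of temperature against rainfall, and her validation already measures whether the rankings suffer. I am fairly confident that she should go ahead as planned.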